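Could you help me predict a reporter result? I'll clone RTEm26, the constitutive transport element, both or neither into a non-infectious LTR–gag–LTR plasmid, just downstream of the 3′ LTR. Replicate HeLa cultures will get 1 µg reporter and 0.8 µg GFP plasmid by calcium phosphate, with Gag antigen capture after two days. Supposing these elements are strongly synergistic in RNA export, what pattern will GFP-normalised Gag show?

RTEm26 and the constitutive transport element work in cis, as RNA structures that recruit export factors to the transcript carrying them. They therefore have to be part of the mature gag mRNA. That RNA starts in the 5′ LTR and is cleaved and polyadenylated within the 3′ LTR, at the R/U5 boundary.

Could that shared polyadenylation signal interact with the nearby elements and create a false synergy? Its real effect here is more basic, because your inserts lie beyond the cleavage site. Polymerase may transcribe them, but that downstream RNA is cut away and degraded. All four plasmids will produce essentially the same gag message, with no export element in it. Occasional readthrough transcripts could retain the inserts, but they should be a small minority and would need another polyadenylation site to be stable.

Assuming this is native, export-dependent gag with no Rev supplied, the message will be largely retained in the nucleus and degraded. GFP normalisation will correct for transfection efficiency, but the experiment will still say nothing about synergy. To test that, move the inserts between the gag stop codon and the 3′ LTR, in the sense orientation, where the pair should give far more Gag than the two single elements added together.

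As designed, expect similarly low Gag from all four constructs, near the no-element background and possibly near the detection limit, however strongly the elements can cooperate.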